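Shine light on certain dissolved amides, and one of their infrared bands fades. Chemists normally read that fading as hydrogen bonds forming. But light also creates a few radicals, which weaken the same band, probably by associating with many neutral molecules. The calculated bonding then comes out too high.

The difficulty is common well beyond chemistry. A conversion that works on a simple sample keeps returning plausible numbers after something else begins contributing to the signal. Consider a job on the coast.

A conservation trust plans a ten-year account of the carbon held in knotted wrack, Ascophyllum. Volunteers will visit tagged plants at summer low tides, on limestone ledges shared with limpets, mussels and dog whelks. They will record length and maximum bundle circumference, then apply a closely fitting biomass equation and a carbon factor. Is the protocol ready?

Like the spectrometer, a tape cannot tell what produced its reading, so every contribution goes under one heading. Girth is the infrared signal here, and mussels settling in the canopy are the radicals. Because the standard equation squares circumference, a bundle made a tenth thicker appears to hold 21% more carbon, which seems to vanish when the mussels go.

The seashore adds a complication of its own. Mussels tie shoots together with tough threads, and volunteers who pull them apart will break the plants that they came to monitor.

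The trust should therefore move the tape. For plants over 10 cm, record length and the circumference around all shoots 2–3 cm above the holdfast, at constant tension. Calibrate on about 200 plants outside the plots, cleaned before weighing, and accept roughly twice the scatter for a measurement that can be repeated every summer.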